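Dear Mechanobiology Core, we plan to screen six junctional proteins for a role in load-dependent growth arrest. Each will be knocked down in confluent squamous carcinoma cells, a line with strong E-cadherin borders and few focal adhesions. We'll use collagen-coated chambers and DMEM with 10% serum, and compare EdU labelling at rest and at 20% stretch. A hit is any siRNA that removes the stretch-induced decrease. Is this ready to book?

Thanks for the details. Your definition of a hit assumes that the controls will show a decrease, yet your stimulus has more than one way into the cell. When one input slows a process and another speeds it, the total may hardly move, and a screen for loss of response has nothing to lose.

Stretching the membrane loads the cells' attachments to collagen along with their junctions. That can activate focal adhesion kinase (FAK), even in a line with so few focal adhesions, and its push towards proliferation probably cancels the junctional inhibition. You could discard all six candidates, including the true ones. This isn't seen consistently across laboratories, so please book a pilot first.

The junctional response needs to be measured with FAK blocked. Bring static and stretched pairs for vehicle, PF-573228, the drug with control siRNA, and the drug with α-catenin siRNA. Start at 10 µM, two hours before stretch, and leave it in throughout, static chambers included. We'll hold the stretch for six hours, then for two more with 10 µM EdU. We'll also stain parallel chambers for basal FAK phospho-Tyr925, which should rise with stretch unless the drug is present.

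If a decrease emerges with the drug and is lost without α-catenin, run all six knockdowns under that same inhibition.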